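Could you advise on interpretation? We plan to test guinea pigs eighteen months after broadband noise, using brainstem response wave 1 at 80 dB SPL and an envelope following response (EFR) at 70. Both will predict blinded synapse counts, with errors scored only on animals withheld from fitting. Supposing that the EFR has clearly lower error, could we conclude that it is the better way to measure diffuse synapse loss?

Most reviewers would ask about overfitting, but your withheld animals answer that. My concern is that one intense setting stands for an entire method. A test pushed hard may lose its ability to distinguish degrees of damage, so a ranking of methods can really be a ranking of settings. Your loud tone may gather responses from well outside the counted region, making wave 1 look less capable than it is.

You could conclude only that this EFR beats wave 1 at 80 dB SPL. In mice with broad loss, lowering the tone to 60 improves prediction enough to roughly match the best EFR, even with varying outer hair cell damage, whereas growth slopes do not help. The reason is uncertain, and in guinea pigs the effect is only a suspicion.

To settle it, add 60 and 70 dB SPL, averaging longer where the wave is small. Select the level using training animals alone, then compare it with the EFR on the withheld ones. Claim an EFR advantage only if it survives that comparison.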